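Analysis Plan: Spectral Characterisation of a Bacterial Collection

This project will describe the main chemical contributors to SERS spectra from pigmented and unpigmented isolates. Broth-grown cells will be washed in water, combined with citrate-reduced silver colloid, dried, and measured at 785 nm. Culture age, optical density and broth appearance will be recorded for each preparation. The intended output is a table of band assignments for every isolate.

Conventional assignment treats washed cells as a source of purines only, which overlooks pigment still inside them. Drying appears to liberate cell contents, allowing a normally secreted metabolite to dominate. We will therefore compare each full spectrum with both pigment and nucleobase standards recorded on the same colloid.

Assignments will be made separately for early exponential, late exponential and stationary harvests, at approximately 3, 6 and 24 hours. Broth appearance will not be used to exclude or confirm a contributor. Pyocyanin, for example, can dominate late exponential *Pseudomonas aeruginosa* yet contribute little when the culture is older and blue-green.

Cultures will start at optical density 0.15, and harvests will be adjusted to 0.3 and checked by plating, because normalisation cannot repair loading effects. Patterns must recur in triplicates on three days.

Bands will be described as consistent with release on drying only if absent from colloid, sterile medium, filtered final wash and supernatant from undried cell–colloid mixtures. Since evidence is limited and intracellular origin is inferred, timing will be established for each isolate.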